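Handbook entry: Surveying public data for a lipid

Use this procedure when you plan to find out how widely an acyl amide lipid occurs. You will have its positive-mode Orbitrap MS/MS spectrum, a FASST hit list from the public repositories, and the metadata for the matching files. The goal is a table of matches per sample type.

1. Search with precursor and fragment tolerances of 0.02 Da, but don't count yet. Most hits in these searches fail a 0.7 cosine cutoff on raw spectra, for unknown reasons.
2. Send each query–hit pair's universal spectrum identifiers to the GNPS spectrum resolver to get its raw cosine. Use the search settings so that the scores are comparable.
3. Log failed retrievals separately, because they have no score to judge.
4. Keep hits with a raw cosine above 0.7 and at least three matched ions. Only then join the metadata, so that failing hits never inflate the table.

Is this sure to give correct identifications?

No. It shows which hits meet your cutoff on raw data. Whether it improves identification accuracy isn't established, and rejected hits aren't necessarily wrong.

5. Compare survival across queries and sample types, because one correction factor may not fit them all.
6. Confirm important matches against standards, because isomers can give similar spectra.
7. Report both counts, state whether your conclusions change, and build the table from the rescored hits.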